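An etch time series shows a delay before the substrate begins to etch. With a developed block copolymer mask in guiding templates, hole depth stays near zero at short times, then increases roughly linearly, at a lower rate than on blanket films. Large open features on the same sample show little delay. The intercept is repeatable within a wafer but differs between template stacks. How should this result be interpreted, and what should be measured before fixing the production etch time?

The delay most likely represents the time needed to clear residual polymer beneath the pores, usually a plug of the majority block, a wetting layer or the brush. Its dependence on the stack fits, because floor chemistry and template geometry control how far the cylinder reaches. In PS-b-PMMA with PS-wetting walls, an oxide floor can stay PMMA-wetting even under a styrene-rich brush. PMMA then coats the floor, and the attached PS can form a plug tens of nanometers thick, so don't budget for the brush alone. The slower rate afterward is expected from restricted transport in narrow holes.

Incomplete development is the next candidate, followed by fluorocarbon buildup in the holes, if that chemistry is used. Native oxide or plasma startup would also delay the open features.

The quickest test is to repeat the series after anisotropic oxygen descums of increasing length. An intercept that shrinks toward zero supports organic residue. If stronger development alone shortens it, fix that step. If neither helps, try higher bias or a less polymerizing gas mix. Confirm with cross sections before etching and near breakthrough, since converting delay to thickness requires the polymer etch rate inside the holes.

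For each stack, measure delay, in-hole rate, remaining mask and diameter growth at center and edge on several wafers. Count unopened holes over thousands of sites after stripping, because average depth hides the slowest ones.

Clear any plug with the oxygen step first. Then set the time to the longest remaining delay plus target depth divided by in-hole rate, with about 20% overetch initially. If the mask cannot survive that, add a hard mask or try a more neutral floor, checking that the residue actually thins.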